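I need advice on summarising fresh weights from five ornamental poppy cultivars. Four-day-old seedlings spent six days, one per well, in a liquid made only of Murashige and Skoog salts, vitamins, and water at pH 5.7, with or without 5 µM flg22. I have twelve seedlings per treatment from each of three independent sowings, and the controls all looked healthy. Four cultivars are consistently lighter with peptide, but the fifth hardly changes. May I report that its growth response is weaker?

Weights like these arise because seedlings that detect flg22 activate defences and grow more slowly, leaving a gap between treated and mock plants after several days. The size of that gap depends on both the plant and its medium. In poppy, the 1% sucrose customary for Arabidopsis can close it and create misleading cultivar differences. Your liquid contains no sucrose, and it supports healthy controls and repeatable responses, so you can proceed with the ordinary comparison.

1. Arrange the data with one row per seedling, recording cultivar, treatment, sowing, and weight. Plot the values to catch entry errors.
2. Obtain percent inhibition for each cultivar within each sowing from 100 × (1 − mean treated weight / mean mock weight). Always use the matching mock, since cultivars differ in size without any treatment.
3. Display all three values for every cultivar, together with their mean. A reduction of about a quarter is a normal poppy response, so do not judge it against the larger effects familiar from Arabidopsis.
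4. Analyse log weights with cultivar, treatment, and their interaction, treating sowing as a block. Compare the fifth cultivar's treatment effect directly with the others, allowing for multiple comparisons.
5. Give confidence intervals, so that readers can see how much inhibition the fifth cultivar might still have, and state the medium and growth conditions.

If that comparison supports what you see, report that the fifth cultivar shows weaker flg22 growth inhibition under these conditions. You do not need another medium or a new growth experiment for that statement.

Calling it insensitive to flg22 would be a broader claim. If you want to make it, first measure the reactive oxygen burst with luminol on leaf discs or Amplex Red on roots, using one of your responsive cultivars as the positive control.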